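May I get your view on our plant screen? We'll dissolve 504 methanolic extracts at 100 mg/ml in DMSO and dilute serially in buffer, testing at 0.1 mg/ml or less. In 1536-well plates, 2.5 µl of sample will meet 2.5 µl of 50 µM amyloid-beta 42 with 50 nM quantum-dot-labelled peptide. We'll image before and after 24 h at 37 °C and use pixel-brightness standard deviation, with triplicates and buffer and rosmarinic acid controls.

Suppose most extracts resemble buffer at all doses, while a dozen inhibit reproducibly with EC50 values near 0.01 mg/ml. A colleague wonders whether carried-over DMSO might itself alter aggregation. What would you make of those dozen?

Aggregation gathers the quantum dots into bright patches, raising the standard deviation, so inhibitors keep the image even. How much DMSO comes along? Going from 100 to 0.1 mg/ml leaves at most 0.1%, and near those EC50 values it is roughly 0.01%. That is far too little to expect an appreciable effect on 25 µM peptide. Besides, every extract carries the same DMSO at a given dose, and nearly 500 of them resemble buffer, so solvent can't explain why twelve differ.

I'd treat those dozen as real screening hits. Rank them by EC50, confirm reduced fibril formation by electron microscopy, and fractionate the best to find the active constituents.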